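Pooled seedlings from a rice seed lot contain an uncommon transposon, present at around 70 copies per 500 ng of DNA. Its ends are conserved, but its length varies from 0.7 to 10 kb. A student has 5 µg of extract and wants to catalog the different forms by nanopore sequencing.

**1. How should the crucial step, dividing amplification into four purified rounds, be performed?**

Give each round ten cycles with universal primers and ten-minute extensions at 65°C. Between rounds, purify with 1.0× beads and seed fresh mix with 10 µl of the 30 µl eluate. The starting material is 500 ng of DNA, pre-amplified for six cycles with LongAmp Taq, then given unique molecular identifiers and universal tails in two cycles, with cleanup after each stage.

**2. Why not separate long and short forms first?**

Separation loses scarce templates. The argument for it, raising a guessed efficiency ratio to the fortieth power, greatly exaggerates takeover under this schedule. Expect bands throughout the range, probably because reagents are renewed and primer artifacts removed.

**3. How should the student check the catalog?**

Run about six reactions, build a consensus for each valid identifier pair, and merge similarly sized sequences above 99.5% identity. Support comes from human DNA, so pilot the rice extract against limiting dilution. Fractionate only if long forms disappear, and do not treat recovered proportions as unbiased.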